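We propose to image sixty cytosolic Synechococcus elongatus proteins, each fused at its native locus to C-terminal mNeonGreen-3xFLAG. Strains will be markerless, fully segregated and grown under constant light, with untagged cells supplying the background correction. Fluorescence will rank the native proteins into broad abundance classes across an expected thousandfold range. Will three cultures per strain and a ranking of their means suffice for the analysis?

Review. Glow from photosynthetic pigments might trouble a reader, but the untagged control accounts for it. I paused longer over the use of engineered proteins to represent natural ones, since attaching a label can change the quantity present. In this organism, limited evidence suggests that this tag leaves about half the normal amount, so a wild-type copy number would provisionally need doubling.

That loss misleads when a conclusion rests on absolute amounts or small differences. You want broad classes spanning three orders of magnitude. A shared halving preserves the order, and modest variation in the loss mostly swaps near neighbours. Go ahead with three cultures per strain, subtract the background and rank the means without a tagging correction.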